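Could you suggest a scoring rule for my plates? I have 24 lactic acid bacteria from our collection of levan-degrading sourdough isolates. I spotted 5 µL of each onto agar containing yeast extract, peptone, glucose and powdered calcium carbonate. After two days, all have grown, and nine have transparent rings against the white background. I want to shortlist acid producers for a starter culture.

Shortlist the nine isolates with clear rings. Acid dissolves the suspended carbonate, so clearing reports the property you want. Record ring and colony diameters, repeat beside a known acid producer, and confirm your choices by following pH in dough.

Scoring only clear zones can miss endo-levanase activity on agar containing high-molecular-weight levan, because partial digestion can make that agar cloudier. Your isolates can degrade levan, but these plates contain none. Their opacity comes from chalk, and the ordinary reading applies.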